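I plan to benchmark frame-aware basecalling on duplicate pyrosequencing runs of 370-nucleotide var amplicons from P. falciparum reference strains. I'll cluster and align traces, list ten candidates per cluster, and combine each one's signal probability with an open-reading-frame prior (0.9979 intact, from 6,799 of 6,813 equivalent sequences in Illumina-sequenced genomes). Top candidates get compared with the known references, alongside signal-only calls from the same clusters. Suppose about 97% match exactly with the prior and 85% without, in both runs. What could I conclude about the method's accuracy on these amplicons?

The prior depends on Illumina assemblies, so some of the 14 broken frames could be sequencing errors, making 0.9979 too low. There is very little room for that to matter, however. The prior already favours an intact frame by about 490 to 1, and correcting it would only change calls where the signal favours a broken candidate by more than that. Ambiguous homopolymer lengths, the usual pyrosequencing problem, should mostly involve much smaller odds. Any such cases are also already counted in your remaining 3%, so a better prior could improve the result slightly but would not overturn it.

The prior could also force a real pseudogene into frame, or favour a wrong sequence with compensating indels. Broken frames appear to account for only about 0.2% of these sequences, and exact comparison with known references scores either mistake as a failure. Neither would inflate your accuracy. Because both methods use the same clusters, clustering cannot explain their difference either.

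You could conclude that frame-aware basecalling recovers about 97% of these clustered var amplicon sequences exactly, against 85% from signal alone, reproducibly across the two runs. That is a roughly fivefold reduction in incorrect sequences, from 15% to 3%, most plausibly through resolving homopolymer frameshifts. Report it as accuracy per cluster consensus on these reference strains at the coverage you obtained.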